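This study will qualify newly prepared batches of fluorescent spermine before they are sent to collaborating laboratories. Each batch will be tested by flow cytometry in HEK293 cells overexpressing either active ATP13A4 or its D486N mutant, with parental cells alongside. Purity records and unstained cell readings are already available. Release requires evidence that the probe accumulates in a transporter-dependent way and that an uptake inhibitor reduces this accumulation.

The inhibitor will be the competing substrate MGBG, methylglyoxal bis(guanylhydrazone), applied at 10 µM for 30 minutes before two hours with 1 µM probe. Benzyl viologen could wrongly fail good batches, because it can spare uptake driven by overexpressed ATP13A4 despite inhibiting native uptake elsewhere.

We will calculate inhibition as 1 − D(MGBG)/D(vehicle), where D is active minus mutant mean fluorescence in viable cells. Complete blockade will not be required. Because the overexpression evidence covers only one cell background, we will first pilot both compounds with a trusted batch.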